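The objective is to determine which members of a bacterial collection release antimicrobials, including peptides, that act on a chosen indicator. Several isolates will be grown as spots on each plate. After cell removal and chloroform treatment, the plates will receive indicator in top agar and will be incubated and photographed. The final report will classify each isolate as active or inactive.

All clearing will be recorded, including streaks and remote patches, because pouring may relocate poorly diffusing peptides. Scoring only halos could overlook real activity, and crediting the nearest spot could misidentify its source. Candidates will therefore be reassayed on individual plates with producer-free controls. Ambiguous plates will have every isolate reassayed. An active classification will require repeated inhibition in isolation, regardless of shape, with intact control lawns. As relocation is not firmly established, replicate overlays will be poured from different sides to determine whether streaks track the flow.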